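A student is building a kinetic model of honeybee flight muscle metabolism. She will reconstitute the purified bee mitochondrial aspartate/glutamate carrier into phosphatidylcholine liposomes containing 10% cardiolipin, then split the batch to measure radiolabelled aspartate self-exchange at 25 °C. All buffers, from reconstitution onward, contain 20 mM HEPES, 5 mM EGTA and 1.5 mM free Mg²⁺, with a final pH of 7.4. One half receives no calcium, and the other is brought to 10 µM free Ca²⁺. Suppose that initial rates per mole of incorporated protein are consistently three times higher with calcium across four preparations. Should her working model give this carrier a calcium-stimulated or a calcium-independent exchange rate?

We can follow both halves from the same purification into the same liposomes, so they start with matching lipid, carrier orientation, internal aspartate and fraction of active protein. An error in measuring incorporated protein would shift both absolute rates and leave their ratio alone. Four preparations also make one odd batch an unlikely explanation.

After the split, we add more than the figure of 10 µM suggests, because reaching it means nearly saturating 5 mM EGTA. That releases protons and displaces some magnesium, either of which could alter transport. But pH is specified as final and magnesium as free, so both are matched. The remaining change in ionic strength is a poor candidate for a threefold effect.

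Could calcium be acting on the membrane? It does bind cardiolipin, but 10 µM is competing with 150 times as much magnesium, so fusion or a large change in surface charge is improbable. Leakage would tend to lose internal substrate and trapped label, lowering apparent uptake. Self-exchange also involves no net charge movement, so a difference in membrane potential should matter little.

What both halves share is their time in EGTA. If that stripped a calcium ion that normally stays bound, adding it back might restore activity without revealing a switch the muscle uses. Two concentrations cannot tell us where the response lies relative to resting calcium. Even then, though, the rate would depend on calcium, and this carrier family has EF-hands facing the intermembrane space that offer a plausible route. Nothing here supports overriding a direct, repeated measurement on the bee protein.

She should give the carrier a calcium-stimulated exchange rate, with basal activity rising threefold at 10 µM free Ca²⁺. We can be fairly confident of that under her assay conditions. She should label any half-activation constant as an assumption, since these two points do not determine it.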